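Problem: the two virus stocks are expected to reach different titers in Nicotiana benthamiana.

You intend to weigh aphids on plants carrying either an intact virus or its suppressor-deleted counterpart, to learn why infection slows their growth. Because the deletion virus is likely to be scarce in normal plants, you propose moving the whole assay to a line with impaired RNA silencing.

Risk: The new host may change why aphids grow poorly. In silencing-deficient Arabidopsis, cucumber mosaic virus Fny slows Myzus persicae with or without its suppressor, yet only the deletion virus discourages feeding as normal infection does. A balance misses this, so check for it in your species.

Remedy:

1. Keep the normal plants. Give both lines mock, intact and deletion treatments in one batch, and confirm titers.
2. Weigh at least 24 day-old nymphs per treatment, then reweigh after five days. Divide the change in ln weight by five.
3. Move every group to healthy normal plants, and compare further growth with that of aphids transferred from mocks of the same line.
4. Record 12-hour electrical penetration graphs from about 15 adults per treatment. Less phloem ingestion than on mocks, together with recovery, indicates deterrence.

Decision: Use intact virus in normal plants as the standard. Accept a treatment in the impaired line as a model of normal infection only when feeding and recovery both match that standard.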